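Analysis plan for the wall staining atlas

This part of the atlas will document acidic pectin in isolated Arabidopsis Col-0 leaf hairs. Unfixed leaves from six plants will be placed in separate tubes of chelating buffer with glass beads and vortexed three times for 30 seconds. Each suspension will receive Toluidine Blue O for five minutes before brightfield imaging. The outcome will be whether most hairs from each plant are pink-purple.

The five-minute stain will be used as proposed. That interval gives a false impression of missing pectin when Col-0 hairs are released by prolonged gentle stirring, since most then stay pale and are given an hour to colour. All six preparations here will be vortexed, and five minutes is enough to colour most Col-0 hairs released in this way. We will mix 20 µL of each suspension with 20 µL of dye, incubate in the dark for five minutes, and record pink-purple hairs as containing acidic pectin.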